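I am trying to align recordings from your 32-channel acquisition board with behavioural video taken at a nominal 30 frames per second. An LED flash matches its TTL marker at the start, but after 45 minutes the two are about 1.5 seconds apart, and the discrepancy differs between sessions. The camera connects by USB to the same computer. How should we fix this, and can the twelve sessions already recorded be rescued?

The likeliest cause is that the video is being timed as frame number divided by 30, while the camera drops frames or runs at a slightly different rate. Your 1.5 seconds is about 45 frames, or 550 parts per million, well beyond normal crystal drift, and the variation between sessions points towards dropped frames. Sharing a computer does not synchronise the devices' clocks.

The twelve sessions can probably be rescued. First extract the frame timestamps from the capture log or with ffprobe, and plot their intervals. Doubled intervals indicate drops, while a steady offset from 33.33 ms indicates a rate mismatch. Perfectly uniform values may be synthetic, so also plot LED-to-TTL error over time, where drops give steps and a rate mismatch gives a ramp.

- With flashes throughout, match each LED onset frame to its TTL sample and interpolate piecewise, separately for each session. Hold out some flashes to check accuracy, which should be around one or two frames.

- With only start and end flashes, linearly map genuine frame timestamps onto those anchors. Using frame numbers instead corrects steady drift, but clustered drops can leave substantial errors mid-session.

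- With only a starting flash, use genuine timestamps if available and look for extra anchors, such as reward deliveries or movement artefacts. Without either, restrict that session to analyses that tolerate a couple of seconds of error.

For future recordings, connect the camera's exposure output to a digital input on the board, after checking voltage compatibility, and save the camera's frame counter to identify drops. If it has no such output, flash the LED for 100 ms at random intervals of 5 to 15 seconds and record the same TTL, since irregular spacing makes matching unambiguous.

Also fix the exposure well below 33 ms, because auto-exposure can lower the frame rate in dim light, and record to an SSD with the camera on its own USB controller.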